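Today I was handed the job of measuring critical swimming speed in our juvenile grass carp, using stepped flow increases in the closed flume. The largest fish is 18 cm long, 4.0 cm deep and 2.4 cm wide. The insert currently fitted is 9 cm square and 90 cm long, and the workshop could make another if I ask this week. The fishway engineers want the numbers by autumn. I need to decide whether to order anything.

My largest carp presents π × 4.0 × 2.4 / 4 ≈ 7.5 cm², blocking 9% of the insert. That passes the 10% convention, and its tail fits, yet I could underestimate speed by almost a quarter. Correcting for solid blocking would leave about four fifths of the loss.

The engineers need absolute values, so I will aim for 2% and order a side of √(7.5/0.02), rounded up to 20 cm. My fallback is 13 cm, just under 5%. That limit is unproven, so I would first check it against matched fish at 2%.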